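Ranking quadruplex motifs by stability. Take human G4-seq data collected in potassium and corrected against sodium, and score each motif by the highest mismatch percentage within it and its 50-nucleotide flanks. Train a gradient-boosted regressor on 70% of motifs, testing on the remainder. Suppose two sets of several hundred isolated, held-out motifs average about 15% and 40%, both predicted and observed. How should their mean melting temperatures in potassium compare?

If this ranking turned out wrong despite good held-out performance, the culprit would be the step from mismatches to stability. Training and test motifs share one assay, so the model could learn its quirks and still predict beautifully. G-rich sequence can cause ordinary sequencing errors, and stalling also depends on topology and unfolding kinetics.

To erase your difference, though, those effects would have to account for most of a 25-point gap across hundreds of motifs. That is unlikely. Comparing the same template in potassium and sodium removes much of the sequence-dependent error, and what remains largely reflects potassium-stabilised structures obstructing the polymerase. Using isolated motifs also limits signal borrowed from neighbours.

The sodium reference could itself hide something, since very stable quadruplexes may stall the polymerase in both conditions and be underscored. However, potassium usually stabilises quadruplexes considerably more than sodium does, so this should misplace some motifs without reversing the group means.

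Expect the 40% set to have the higher mean melting temperature in potassium, with overlap between individual motifs. The scores don't convert directly into degrees. To measure the gap, melt a subset of each at one potassium concentration, low enough that the most stable motifs still unfold.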